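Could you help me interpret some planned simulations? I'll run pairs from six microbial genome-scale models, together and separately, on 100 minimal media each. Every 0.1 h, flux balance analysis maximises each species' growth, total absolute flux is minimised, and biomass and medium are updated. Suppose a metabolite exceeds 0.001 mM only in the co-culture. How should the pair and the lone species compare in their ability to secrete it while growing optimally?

It is tempting to conclude that the pair can make something neither species can make alone. However, maximising growth usually leaves many equally good flux distributions, which can dispose of surplus carbon and reducing power through different products. Minimising total flux selects the most economical of these, and even that choice may be tied. A lone species could therefore be able to export your metabolite at no cost to growth, yet never do so in the simulation because another route uses slightly less flux.

Does that affect both conditions equally? The rule is the same, but a partner changes the available nutrients, which can switch the preferred route without creating any new ability. The threshold offers little protection, because alternative routes can carry substantial flux and 0.001 mM is very low. Repeating across 100 media simply applies the same preference again.

To separate the possibilities, run flux variability analysis along each monoculture trajectory. Fix growth at its optimum, drop the minimal-flux requirement, and maximise export of the metabolite. If the biomass-weighted maximum stays well below the threshold when summed over time, that supports a real difference. If it exceeds it, confirm with a dynamic run that favours that export at optimal growth.

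As planned, the result shows that the pair can secrete the metabolite, but leaves open whether either species alone could secrete just as much while growing optimally.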